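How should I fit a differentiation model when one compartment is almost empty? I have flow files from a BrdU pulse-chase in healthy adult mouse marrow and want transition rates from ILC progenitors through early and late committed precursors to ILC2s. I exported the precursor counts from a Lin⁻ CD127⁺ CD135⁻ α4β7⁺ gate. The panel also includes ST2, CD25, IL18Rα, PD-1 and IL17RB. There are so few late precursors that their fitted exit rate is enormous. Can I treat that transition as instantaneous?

Recount that compartment before you simplify the model. Developing cells turn α4β7 down as they turn IL17RB on, and it remains low while they lose PD-1. They therefore leave your gate while still in the stage you are modelling. At steady state, the exit rate per cell equals outflow divided by pool size, so an undercounted pool looks like a fast transition.

Go back to live singlets and check that your lineage channel covers CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 and Ter119. Take Lin⁻ CD127⁺ CD135⁻ events and delete the α4β7 requirement entirely.

Next, draw an ST2⁻ IL18Rα⁺ gate. Committed precursors still carry IL18Rα, which goes away only once ST2 is present. Do not substitute CD25 for ST2, because the roughly 5% of ILC2s that lack CD25 could swell a rare compartment.

Divide this gate by PD-1 and IL17RB. Export PD-1⁺ IL17RB⁻ cells as progenitors, double positives as early precursors, and PD-1⁻ IL17RB⁺ cells as late precursors. Place thresholds with fluorescence-minus-one controls, checking PD-1 and IL18Rα against progenitors, and ST2 and IL17RB against ILC2s.

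An overlay of the three fractions should show α4β7 dropping from high on progenitors to low on late precursors. Backgate to see what your old gate removed, since there is no established correction factor. Then recalculate both the pool sizes and the BrdU-positive fractions, and refit.

With fresh marrow, confirm that the late fraction lacks T-bet and RORγt. GATA3 will not resolve the stages, as progenitors already express it strongly. Sorted cells should also give mostly CD25⁺ ICOS-high progeny after five days on OP9-DL1 with IL-7 at 20 ng/ml and SCF at 50 ng/ml.

State the stage order as a model assumption, because its support is still narrow. Proving that each cell is committed would take clonal assays.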